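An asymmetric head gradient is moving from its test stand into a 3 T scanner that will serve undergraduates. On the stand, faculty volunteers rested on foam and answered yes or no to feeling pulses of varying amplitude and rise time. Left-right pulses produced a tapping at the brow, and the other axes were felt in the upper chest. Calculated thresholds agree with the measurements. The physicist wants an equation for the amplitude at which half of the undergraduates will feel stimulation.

Each yes means amplitude G exceeded someone's threshold at rise time τ. On the face-stimulating axis, that threshold rises especially steeply with age and footward displacement (perhaps 20 mT/m per centimeter, on single-coil evidence). Both therefore enter as mean-centered covariates φₖ:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

At P = 0.5 the logit vanishes, giving

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Older, unimaged volunteers can inflate this median even when calculations and other axes agree. Measure left-right thresholds in the scanner on undergraduates, verify position by localizer, and evaluate G50 at the deepest insertion.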